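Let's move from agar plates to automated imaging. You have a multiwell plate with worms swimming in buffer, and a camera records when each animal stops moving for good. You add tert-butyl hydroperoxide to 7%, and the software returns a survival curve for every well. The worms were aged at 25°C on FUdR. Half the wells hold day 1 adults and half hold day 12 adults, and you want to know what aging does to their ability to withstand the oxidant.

Stress resistance in worms can rise well into adulthood before it falls. In liquid, it can keep climbing until about day 10 in severe peroxide and about day 6 at 42°C. Your two groups may sit on opposite sides of a hill, and no camera can recover a peak you never sampled.

So begin with a prediction for each stressor. Allow for a late peak in peroxide. On acute juglone, tentatively expect a peak near day 3, with day 1 doing even worse than day 12. On plates at 37°C, expect early adults to win.

Next, fill the wells with days 1, 3, 5, 8 and 12, adding day 10 and a later age to bracket a late peak. Note the hours since the final molt. Stagger the cultures so that all meet the same fresh solution together, use at least three biological replicates of twenty animals per age, and take readings at least hourly. Measure decline from whichever age does best.

Keep internal hatching from killing your reproductive adults by giving 25 µM FUdR from adulthood. Then repeat the early ages without it, especially for heat, where the drug can hide an early drop.

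Finally, compare your age ranking with those from juglone, from 2–4 mM paraquat scored daily, and from heat, which needs no uptake. A reversal found in just one assay should be reported for that assay only. Survival depends on both the dose that gets in and the defenses that meet it, so pumping rates and dye permeability are useful. Greater juglone uptake in young worms remains untested, whereas the peroxide rise persists when feeding is impaired and requires SKN-1 and autophagy, which points to real protection.

Laboratories do not agree on the direction of these early changes. Pilot your dose and staging, and reproduce any surprise before explaining it.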